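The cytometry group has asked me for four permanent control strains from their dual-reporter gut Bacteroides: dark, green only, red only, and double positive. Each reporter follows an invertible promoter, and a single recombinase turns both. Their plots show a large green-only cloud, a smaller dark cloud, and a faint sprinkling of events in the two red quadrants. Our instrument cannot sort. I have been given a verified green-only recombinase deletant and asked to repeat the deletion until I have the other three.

Those nearly empty red quadrants predict my yield, because further deletions would mostly freeze green or dark cells. I will instead return the recombinase to the existing deletant on a replicating plasmid, which can even out the orientations. That effect is little tested across strains, so I will check by PCR that both promoters are plentiful in both directions. Then I will drop selection, passage, and pick antibiotic-sensitive colonies. Losing the plasmid fixes their new states. I will type them, verify that the gene is gone, and confirm stability after regrowth.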